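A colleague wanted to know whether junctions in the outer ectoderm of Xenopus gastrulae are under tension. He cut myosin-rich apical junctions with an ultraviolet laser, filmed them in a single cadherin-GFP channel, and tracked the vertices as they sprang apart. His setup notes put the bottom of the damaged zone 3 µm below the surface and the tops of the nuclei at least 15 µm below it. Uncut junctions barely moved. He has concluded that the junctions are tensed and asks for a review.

Keep the conclusion and finish the recoil analysis as planned. For each cut, subtract the original distance between the vertices from their distance in the first frame after firing, and divide by the time since the shot. Summarise these speeds per embryo, and show the uncut junctions over the same interval.

Outward movement would need more scrutiny in a thin sheet of overlapping cells, such as the fly amnioserosa. There, nuclei often sit immediately beneath junctions, and hitting one is associated with outward movement in tissue that otherwise moves inward. Such work calls for a nuclear label and for cuts placed away from nuclei.

Your notes show that at least 12 µm separates the deepest damage from the nearest nucleus. The cuts do not reach that far, so the cadherin channel is adequate for targeting and there is no reason to repeat the series in two colours. This is ordinary recoil at myosin-rich junctions. If you later use the speeds to rank tensions, state the usual assumption that the junctions experience similar drag.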